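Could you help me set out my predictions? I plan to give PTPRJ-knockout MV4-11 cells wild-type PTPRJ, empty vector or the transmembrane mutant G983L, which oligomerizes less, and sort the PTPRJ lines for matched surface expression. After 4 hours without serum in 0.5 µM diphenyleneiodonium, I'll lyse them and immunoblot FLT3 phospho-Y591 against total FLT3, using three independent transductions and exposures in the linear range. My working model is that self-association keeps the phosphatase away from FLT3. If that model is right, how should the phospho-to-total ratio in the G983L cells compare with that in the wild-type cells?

I start with what the ratio measures: the balance between FLT3-ITD autophosphorylation and phosphate removal at Y591, averaged over all the receptor in the lysate. If self-association keeps PTPRJ from FLT3, weakening it should favor removal.

What could hide that? FLT3-ITD drives production of oxidants that inactivate PTPRJ's catalytic cysteine, and nearly complete inactivation would make the two forms look alike. However, diphenyleneiodonium suppresses that oxidant production in every line, so I expect useful activity to remain. Much FLT3-ITD is also intracellular, which could dilute an effect at the surface. Erasing the difference would require almost all the signal to be inaccessible, which seems unlikely given that PTPRJ can regulate this receptor when protected from oxidation.

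Could simply having more phosphatase mimic the effect? Matching surface expression makes a large enough imbalance unlikely. If self-association were irrelevant, I would expect mutant and wild type to give similar ratios, both below empty vector.

So, if your model is right, I predict a lower phospho-Y591 to total FLT3 ratio in G983L cells than in wild-type cells, probably a partial reduction. The expected order is empty vector highest, wild type intermediate and G983L lowest.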